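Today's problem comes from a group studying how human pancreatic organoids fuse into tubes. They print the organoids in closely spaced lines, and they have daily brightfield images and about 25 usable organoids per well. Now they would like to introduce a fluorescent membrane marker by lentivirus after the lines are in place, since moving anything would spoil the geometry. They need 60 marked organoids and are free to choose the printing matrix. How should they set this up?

The fraction of embedded organoids that light up depends heavily on whether vector can get through the gel. Through set Matrigel, hardly any do. Mix that Matrigel equally with dilute alginate microgels, however, and you can hope for nearly nine out of ten. You would never guess this from the ingredients, since Matrigel still surrounds the particles and textbook alginate has tiny pores. Larger pores or weak protein binding in dilute alginate might explain it, but neither is established.

So make the particles. Into 0.5 wt% alginate containing 0.1 wt% calcium carbonate, drip acetic acid at 1:500, and leave it stirring overnight at 1,000 rpm. Give it one minute in a blender, strain at 100 µm, and centrifuge for 20 minutes at 20,000g. Change the medium twice, overnight each time, to neutralize and equilibrate, then spin down again.

Working at 4 °C, mix that slurry 1:1 with Matrigel. Resist adding more alginate, because you would change the mechanics the tissue feels. Print your lines at an even, shallow depth, since deep organoids struggle to grow, and warm to 37 °C for 5–10 minutes. Then simply put the vector in the medium on top.

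Our expectation comes from one reporter in breast cancer organoids, so pancreas needs its own pilot. Try several doses and exposure times, with controls for pure Matrigel, suspension transduction and no vector. Wait a few days, then ask at each depth how many organoids glow and what share of their cells do. Should suspension work while the composite fails, look at dose, depth and your particles.

Finally, wells equal the target divided by the expected positives per well. Sixty divided by 25 times 0.8, that is, 60/20, makes three, pending your own measured fraction. And if you need every membrane marked, transduce in suspension and select before you print.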